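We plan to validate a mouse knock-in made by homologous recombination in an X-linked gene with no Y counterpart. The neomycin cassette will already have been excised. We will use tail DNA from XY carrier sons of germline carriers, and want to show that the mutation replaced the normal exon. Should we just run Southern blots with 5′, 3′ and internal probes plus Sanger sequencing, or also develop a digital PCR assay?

**Best answer:** People often fear interference from the cassette, but yours will be gone.

Your checks all read local sequence, and tests with a common limitation can be wrong together. Eye scans, for instance, can show the same false gap in every plane because all detect just one polarization of light.

With knock-ins, a long tandem duplication can retain a normal copy beside the mutant one. In heterozygotes, correct fragments and a mixed peak cannot exclude this, since the second chromosome supplies normal sequence anyway.

Your males have no second X to provide that cover. Any retained copy would show as a normal band and base. Run the blots and sequencing, and skip digital PCR. Targeted fragments alone, with only the mutant base, will establish that the normal exon is gone.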